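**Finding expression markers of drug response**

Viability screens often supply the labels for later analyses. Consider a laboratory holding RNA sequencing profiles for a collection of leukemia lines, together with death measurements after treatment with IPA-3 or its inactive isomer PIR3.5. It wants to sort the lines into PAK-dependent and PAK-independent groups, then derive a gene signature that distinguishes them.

A signature inherits its labels' errors. Scoring lines by IPA-3 death minus PIR3.5 death can misclassify those in which the isomer is unusually toxic. Check each line against vehicle with both compounds at 5, 10 and 20 μM, matching density and duration. Where PIR3.5 kills substantially, the mechanism remains unknown. Assign labels using an unrelated PAK inhibitor and genetic depletion.

Low accumulation can also mimic independence. Measure one-hour IPA-3 fluorescence in unstained cells by cytometry (405 nm excitation, 450 nm emission), subtract the untreated mean, and divide by cell diameter cubed before comparing lines.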